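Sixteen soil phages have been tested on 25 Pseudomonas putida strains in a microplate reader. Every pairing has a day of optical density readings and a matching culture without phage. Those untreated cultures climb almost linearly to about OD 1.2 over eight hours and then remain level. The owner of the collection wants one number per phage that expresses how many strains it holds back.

Most people would first compare areas up to the control's plateau. To see what that misses, call the control curve C and the infected curve I. The fraction of area remaining at time T is

R(T) = ∫₀ᵀ I dt / ∫₀ᵀ C dt.

If cells grow normally until lysis becomes visible at time L, then I = C before L. Thus R(T) = 1 whenever T ≤ L, however complete the later killing.

Imagine instantaneous, complete lysis at hour 14. R(8) is 1, suggesting resistance. By hour 24, however, the control has accumulated 4.8 + 19.2 = 24 OD·hours and the infected culture only 4.8 + 7.2 = 12, giving 0.5.

The endpoint must therefore lie well beyond lysis. Fix T at 24 hours for all pairs, and give each phage its count of strains with R(24) < 0.8, checking that threshold against control variability. Because early and late killing can leave equal areas, report speed separately as the first T with R(T) < 0.8.

Nothing here proves 24 hours optimal. If I/C is still falling then, test a longer run.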